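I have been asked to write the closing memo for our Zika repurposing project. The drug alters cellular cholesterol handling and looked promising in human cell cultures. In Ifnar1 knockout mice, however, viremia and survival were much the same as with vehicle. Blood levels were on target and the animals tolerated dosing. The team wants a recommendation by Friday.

Writing "ineffective" now could discard a working drug. These mice lack the type I interferon receptor, and a cholesterol mechanism does not exclude needing it. I will first test nontoxic concentrations against vehicle in bone marrow macrophages from this strain and matched wild-type mice, then compare log10(vehicle titer / treated titer) between genotypes. Inhibition only in wild-type cells would leave the mouse result inconclusive, while inhibition in both would strengthen the case for closing. The precedent is thin, so my memo will wait for those plates.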